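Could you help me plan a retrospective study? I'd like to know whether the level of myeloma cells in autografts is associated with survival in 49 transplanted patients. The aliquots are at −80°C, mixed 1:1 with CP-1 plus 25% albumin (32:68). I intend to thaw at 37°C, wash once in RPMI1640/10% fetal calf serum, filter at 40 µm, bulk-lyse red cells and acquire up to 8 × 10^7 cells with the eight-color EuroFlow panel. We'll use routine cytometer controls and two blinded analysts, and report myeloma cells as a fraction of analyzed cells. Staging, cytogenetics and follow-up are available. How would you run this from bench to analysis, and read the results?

The first thing I'd consider is whether thawed aliquots still represent the grafts. Freezing can kill plasma cells and dim CD138, while granulocyte loss shrinks the denominator. However, CP-1 provides DMSO and hydroxyethyl starch protection, and EuroFlow also identifies myeloma through CD38, aberrant markers and light-chain restriction. Graft burdens can span orders of magnitude, so recovery would need to differ roughly tenfold between patients to scramble their ranking badly. Smaller, broadly shared losses are likelier, mainly affecting borderline positives. A few fresh and frozen pairs would measure the shift, if available.

At the bench, thaw quickly, dilute gradually and wash promptly, then filter and lyse as planned. Record storage time, viability and recovery. Stain both EuroFlow tubes, including cytoplasmic kappa and lambda in the second, and acquire promptly. Exclude debris and doublets, and don't insist on bright CD138. Fix thresholds beforehand, conventionally 20 cells for detection and 50 for quantification. With 50 million analyzed cells, these correspond to 0.4 and 1 per million. Report each sample's own limit, since a low-yield negative says less.

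For analysis, make progression-free survival from transplantation primary and overall survival secondary. Show Kaplan–Meier curves for prespecified negative, low and high groups, and test the trend in a Cox model. Graft burden may partly reflect aggressive disease or poor induction response. That matters considerably for causal claims, but leaves the association meaningful. With 49 patients, adjust for stage, cytogenetics and, if available, pretransplant response one at a time.

I would go ahead with your plan. Shorter survival with increasing burden would support graft contamination as a prognostic marker, without showing that reinfused cells cause relapse. Any signal is likelier to appear in progression-free survival, and a null result with wide confidence intervals would be inconclusive.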